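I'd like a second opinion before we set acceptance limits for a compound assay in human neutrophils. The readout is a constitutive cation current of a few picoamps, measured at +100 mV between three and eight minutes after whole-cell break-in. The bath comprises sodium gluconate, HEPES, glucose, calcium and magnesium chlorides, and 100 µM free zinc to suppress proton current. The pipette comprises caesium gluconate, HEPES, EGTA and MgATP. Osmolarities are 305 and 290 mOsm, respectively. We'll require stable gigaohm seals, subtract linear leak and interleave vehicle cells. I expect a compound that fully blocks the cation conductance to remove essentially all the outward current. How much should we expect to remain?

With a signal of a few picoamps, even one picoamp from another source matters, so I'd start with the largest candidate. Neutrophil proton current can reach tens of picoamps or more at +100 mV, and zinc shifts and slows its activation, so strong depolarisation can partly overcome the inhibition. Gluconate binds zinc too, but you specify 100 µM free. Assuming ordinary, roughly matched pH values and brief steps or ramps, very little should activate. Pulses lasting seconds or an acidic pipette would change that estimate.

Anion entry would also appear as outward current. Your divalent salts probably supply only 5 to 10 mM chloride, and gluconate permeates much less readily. But gluconate is far more abundant, so even modest permeability could give picoamps if an anion channel opened. Does your 15 mOsm hypertonic bath guarantee that the swelling-activated one stays shut?

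That takes experimental findings in neutrophils, so far limited, since the solutions alone would not reveal it. Dialysis activates this current without swelling, and gluconate has about a sixth of chloride's permeability. It builds over minutes, right into your measurement window. I'd therefore expect substantial outward current to survive complete cation block, possibly as much as your signal or more. It rectifies outwardly, so linear subtraction won't remove it, and a full blocker would look partial.

Put 100 µM NPPB in the bath throughout, after checking in perforated patch that it spares your cation current. Then follow a few whole-cell pilots for eight minutes and exchange bath gluconate for chloride, holding free divalents constant and correcting junction potentials.

If outward current rises in chloride, anion block is incomplete and the remainder cannot be counted against your compound. In that case, move to amphotericin perforated patch, where this current stays essentially absent. If it doesn't rise and the baseline is flat, block is adequate. If it doesn't rise but drift persists, the drift probably has another source. Set acceptance limits only from the residual measured once the anion current is suppressed.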